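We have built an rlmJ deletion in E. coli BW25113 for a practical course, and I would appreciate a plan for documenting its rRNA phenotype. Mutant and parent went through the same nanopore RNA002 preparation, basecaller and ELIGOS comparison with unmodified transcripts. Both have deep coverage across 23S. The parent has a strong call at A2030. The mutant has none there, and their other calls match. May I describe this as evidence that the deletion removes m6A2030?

Yes. A missing call misleads when the site gives no call even in wild type, as normally happens with m6A1618, m4Cm1402 and the three m5C sites in this workflow. Your identically processed parent is called at A2030, so that concern does not apply. Detectability is not consistent across labs and should be checked locally, which your parental sample has done. Go ahead with the ordinary comparison.

First, record the settings used for both strains. The usual starting point is an odds ratio of 2.5 or more and an adjusted P of 0.00001 or less, tuned on known sites in the parent. For the course notes, define the odds ratio as the error-to-correct ratio of native RNA divided by that of the transcript.

Second, display about five nucleotides on each side of A2030, together with read depth. One methyl group can affect several positions, so nearby errors may disappear along with the central signal.

Third, overlay the mutant, parent and transcript error rates. For a clean deletion, expect the mutant to match the transcript, which supports loss. An intermediate rate would suggest remaining methylation and would be a reason to check culture purity. A parental rate would suggest that the call merely fell short of a cutoff. Present the plot as semiquantitative.

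Fourth, verify the deletion by PCR and sequencing across the rlmJ locus, including its promoter.

Fifth, confirm the position with SELECT or oligonucleotide mass spectrometry, ideally showing that a plasmid copy of rlmJ restores methylation. If the students also measure nucleosides from purified 23S, they should expect about half the parental m6A, although that assay gives no position.

You can already write that the A2030 signal is present in the parent and absent from the deletion strain, consistent with loss of RlmJ-dependent methylation.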